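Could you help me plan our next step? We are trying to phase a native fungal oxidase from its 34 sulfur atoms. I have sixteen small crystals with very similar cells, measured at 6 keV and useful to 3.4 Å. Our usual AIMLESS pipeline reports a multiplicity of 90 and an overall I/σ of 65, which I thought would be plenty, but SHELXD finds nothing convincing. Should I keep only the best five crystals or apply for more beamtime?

Remerge before doing either. Your Bijvoet differences are about 1%, and errors left by conventional scaling can mask them regardless of multiplicity. Put all sixteen consistently indexed, unmerged sets through phenix.scale_and_merge, with Friedel mates separate, for local scaling and anomalous weighting. Set minimum_datafile_fraction low enough to retain every sweep. Evidence for this is limited, so compare both merges in SHELXC and SHELXD.

Your totals may still be insufficient. If signal remains weak, add long, low-dose sweeps, aiming for multiplicity in the hundreds and I/σ well above 100.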